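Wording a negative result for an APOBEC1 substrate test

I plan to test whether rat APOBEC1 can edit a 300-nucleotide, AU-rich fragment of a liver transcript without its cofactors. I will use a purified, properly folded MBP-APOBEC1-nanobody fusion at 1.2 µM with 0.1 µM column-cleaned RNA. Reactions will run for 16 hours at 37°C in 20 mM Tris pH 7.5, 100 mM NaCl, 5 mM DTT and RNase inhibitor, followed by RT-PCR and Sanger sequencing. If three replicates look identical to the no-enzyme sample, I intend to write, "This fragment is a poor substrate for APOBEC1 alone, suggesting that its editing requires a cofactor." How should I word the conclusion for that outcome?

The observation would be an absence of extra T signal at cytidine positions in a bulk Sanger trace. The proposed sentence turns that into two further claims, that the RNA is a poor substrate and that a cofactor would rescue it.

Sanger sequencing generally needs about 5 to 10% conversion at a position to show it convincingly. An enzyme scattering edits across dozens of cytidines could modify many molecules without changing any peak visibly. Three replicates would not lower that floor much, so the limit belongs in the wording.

Before any cytidine is converted, the enzyme must hold the RNA, here without a partner protein to help. Such contacts are often partly electrostatic, and dissolved salt weakens them. Could the buffer be stopping the reaction on any substrate? The no-enzyme sample cannot tell you, and proper folding offers no protection.

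That makes salt worth questioning, but it would not predict failure at an ordinary 100 mM. The severity is known only from a small amount of experimental data on this kind of fusion: it tends to give no Sanger-visible editing at that level, even in excess overnight, yet works near 20 mM NaCl. The mechanism is unconfirmed and results differ between laboratories, so your own preparation needs a salt comparison.

Write: "No editing was detected by Sanger sequencing (limit roughly 5 to 10% per site) at 100 mM NaCl, which probably inhibits this fusion." Draw no substrate or cofactor conclusion. Retest at about 20 mM final NaCl and 37°C, counting salt from the protein stock, and run a known editable RNA at both concentrations to check the sensitivity.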